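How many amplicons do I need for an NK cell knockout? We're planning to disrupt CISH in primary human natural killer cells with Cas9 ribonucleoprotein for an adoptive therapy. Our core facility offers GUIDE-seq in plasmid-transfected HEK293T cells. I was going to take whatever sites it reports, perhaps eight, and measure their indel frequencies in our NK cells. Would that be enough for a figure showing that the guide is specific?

Plan on dozens. In CD34+ blood progenitors, it is known that GUIDE-seq hits from a cell line can all show nothing while a small minority of sites picked out only by a homology search have real indels. Your workflow makes the same jump from a transfected line to primary cells, so I would build the broader panel from the start.

Put your guide through a genome-wide tool such as COSMID, permitting as many as three mismatches in the 19 positions closest to the PAM. Combine that output with the core's list, and don't drop candidates for being negative in HEK293T.

Edit NK cells in replicate using your therapeutic protocol, and mock-treat some from the same donor. Sequence every site deeply enough to see fractions of a percent, and count it as edited if it is reproducibly above its mock.

If the off-target panel is negative, caption the figure "no detectable indels at the sites sequenced" and add your enzyme and detection limit. If something turns up, use high-fidelity Cas9, repeat the panel and recheck CISH knockout.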